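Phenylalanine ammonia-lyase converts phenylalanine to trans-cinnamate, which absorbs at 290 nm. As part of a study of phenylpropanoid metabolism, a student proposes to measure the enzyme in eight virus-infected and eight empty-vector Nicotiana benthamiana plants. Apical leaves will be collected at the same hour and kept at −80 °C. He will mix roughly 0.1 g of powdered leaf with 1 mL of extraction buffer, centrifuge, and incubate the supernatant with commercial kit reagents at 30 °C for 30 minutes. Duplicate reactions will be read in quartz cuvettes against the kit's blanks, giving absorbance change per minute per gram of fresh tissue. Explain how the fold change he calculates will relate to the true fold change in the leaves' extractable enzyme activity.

I find it easiest to follow one enzyme molecule out of the leaf. It is harvested at the same hour as its counterparts, then held at −80 °C, where very little happens to it. On thawing into buffer it meets phenolics and proteases from broken vacuoles. These could damage it during a long, warm wait, but it is diluted about tenfold and, with ordinary cold handling, should reach the assay active. Its catalytic group is built into the protein, so there is no cofactor to lose. Only a substantially different fractional loss between groups would distort the ratio, and I see no particular reason to expect that.

Next it warms to 30 °C and meets phenylalanine, typically at millimolar concentration. Could it slow down within 30 minutes, especially in a strongly induced sample? As a rough estimate, a small aliquot of this extract will make between a few and a few tens of micromolar cinnamate, giving an absorbance change of hundredths to a few tenths. That consumes around one percent of the substrate or less, and product inhibition should be modest with so much phenylalanine competing. The molecule should still be working at nearly its starting rate when read.

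Leaf phenolics around it also absorb at 290 nm, perhaps more so after infection. However, they are diluted again in the reaction, and their starting absorbance drops out of a blank-corrected change. They would have to push total absorbance towards about two to compress the readings, which is unlikely at usual kit proportions. Running the most active extract at half strength would readily confirm proportionality.

I expect his calculated fold change to approximate the true fold change in extractable activity per gram of fresh tissue. Path length, extinction coefficient and dilution factors cancel in the ratio, so a true doubling should read as about twofold.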